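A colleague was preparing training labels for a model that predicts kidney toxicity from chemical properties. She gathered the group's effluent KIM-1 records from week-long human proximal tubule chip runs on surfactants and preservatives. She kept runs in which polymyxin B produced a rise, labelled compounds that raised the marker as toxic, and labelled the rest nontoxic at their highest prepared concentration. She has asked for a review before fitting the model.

The nontoxic labels are unsupported, and a model trained on them would learn to predict KIM-1 release. That requires cells to make and shed the protein, which dying cells do not always do. A compound can kill cells and still leave the marker unmoved at a concentration ten times higher. Filtering on polymyxin B offers no protection, since it can respond normally in those very runs. Support for this comes from few compounds and donors, so there is no known error rate to correct by. The negatives need testing.

I recommend these revisions, of which the first three matter most.

1. Relabel every negative based solely on KIM-1 as undetermined, and withhold it from training.

2. Rerun those compounds for the full week at every dose, with vehicle and positive controls. Finish with a 20-minute perfusion at 5 μL/min of 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342, plus a 10-minute incubation at 37 °C. Sample no fewer than three random regions per tubule and take 100 × (nuclei − dead cells) / nuclei as percent viability. Let chip-to-chip variation determine the number of replicate chips. Archived 48-hour plate results cannot fill the gap, as they may look benign at doses that damage chips.

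3. Attach measured exposure to each record. Use LC–MS/MS for parent and metabolites in feed, effluent and cell lysates, with an unseeded chip to gauge binding. Cationic surfactants can vanish from effluent into either plastic or cells, and a compound that never arrived has not been tested.

4. Screen parallel chips by RNA sequencing for effects short of death, and confirm leads with functional assays.

5. Label compounds that increase death as injurious regardless of KIM-1. Reserve "no detectable injury" for negative direct measures at confirmed exposure, preferably in multiple donors.

She can then fit the model, describing its output as injury in chips, which does not by itself establish human harm.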